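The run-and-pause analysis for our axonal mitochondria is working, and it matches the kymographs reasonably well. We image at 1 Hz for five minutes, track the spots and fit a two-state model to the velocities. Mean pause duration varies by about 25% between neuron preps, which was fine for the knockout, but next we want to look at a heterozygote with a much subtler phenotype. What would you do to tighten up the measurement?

I'd put most of the effort into comparing genotypes within each prep, because variation shared by a prep then largely cancels. Culture wild-type and heterozygous littermates side by side, image them in alternating order on the same day, and analyse them blind. Use a mixed model on log pause duration that accounts for prep, embryo and axon, or simply compare paired prep means.

First, use your knockout data to see how much the genotype difference varies between preps, if those were paired. That determines your sample size. For example, if the paired difference has an SD of 10%, detecting a 10% effect with 80% power takes about ten preps. Also resample axons within each prep. If that alone produces much of the 25% spread, image more axons, aiming initially for 15 to 20 per genotype per prep.

At the microscope, temperature is the first thing I'd check, since transport is sensitive to it. Measure 37°C in the dish, allow 10 to 15 minutes to equilibrate, and keep illumination low. Fix the days in vitro, plating density, time since feeding and distance from the soma, and choose axons with similar, modest marker expression.

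Mean pause duration is also a fragile statistic in a five-minute movie, because a few long pauses dominate it and many are cut off. Count mitochondria that never move separately, and estimate the restart rate as the number of pause-to-run transitions divided by total paused time, which uses unfinished pauses too. Fit one model across preps and genotypes with shared velocity distributions, letting transition rates differ, and check anterograde and retrograde movement separately.

Change acquisition only if the data call for it. Try 2 to 3 Hz if many pauses last just a frame or two, or ten-minute movies if many outlast the recording. Test the revised analysis on your knockout data, then fix it and your primary outcome before looking at the heterozygote.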